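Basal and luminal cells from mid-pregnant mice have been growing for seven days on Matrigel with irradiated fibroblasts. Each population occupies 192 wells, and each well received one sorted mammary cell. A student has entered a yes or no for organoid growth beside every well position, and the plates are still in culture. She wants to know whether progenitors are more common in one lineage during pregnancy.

A yes requires both a productive founder and a clone big enough to notice. Let f be progenitor frequency and d the chance that a productive clone is visible. Ignoring visible structures without colony-forming cells, the organoid fraction is f × d.

Her basal-to-luminal ratio is therefore the true frequency ratio multiplied by d(basal)/d(luminal). For large basal clones, d tends to be high, whereas for small luminal clones it can be about one half. Equal frequencies can thus look nearly twofold apart, and adding wells leaves that factor untouched.

Removing d requires a readout independent of visibility. She should dissociate all wells individually, whether marked yes or no, and replate them in adherent colony assays that support both lineages, using feeders, 5% oxygen and 10 µM Y-27632. Small or invisible clones are plated whole. After 6–7 days, f is estimated as colony-yielding wells over assayed wells. Output, reported separately, is each clone's colony count over its plated fraction.

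Pregnancy may change d, so she should calculate it as the share of positive wells previously marked yes.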